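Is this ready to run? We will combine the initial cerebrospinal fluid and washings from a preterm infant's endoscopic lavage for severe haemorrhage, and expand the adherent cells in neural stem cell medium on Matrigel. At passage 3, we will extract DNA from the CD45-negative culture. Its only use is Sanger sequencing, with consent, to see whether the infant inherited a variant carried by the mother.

**Best answer:** Adding a rinse to the fluid that preceded it can shift the mix of cells, probably because those that had accumulated leave first. In these infants, washings give cultures that are only about a quarter CD133-positive, against about two-thirds for the undiluted draw. Anyone wanting stem cell purity should grow that draw alone, and your pool may well be less pure.

However, this can only spoil a measurement that differs between the cell types. An inherited variant is present in the infant's CD133-positive and CD133-negative cells alike, so no change in their ratio can alter your genotype call. Combine the fluids, spin at 370 × g for 10 minutes, and expand and sequence as planned.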